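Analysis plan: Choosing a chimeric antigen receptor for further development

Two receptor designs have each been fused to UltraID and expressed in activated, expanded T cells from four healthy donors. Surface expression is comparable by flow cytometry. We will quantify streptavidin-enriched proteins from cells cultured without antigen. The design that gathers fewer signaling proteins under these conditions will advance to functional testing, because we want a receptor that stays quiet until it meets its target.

Each protein's intensity combines background with biotin deposited by the fusion during incubation. Expanded primary T cells may deposit nothing measurable under the conventional 50 µM, 10-minute pulse, which would make both receptors appear quiet.

Samples will therefore receive 500 µM aqueous biotin for 16 hours at 37°C, followed by extensive washing. We will not deplete the medium of biotin beforehand, because the resulting stress could distort signaling.

Since this regimen is not an established optimum, a preliminary blot will cover both concentrations at 2 and 16 hours. Untransduced and GFP-UltraID cultures will be matched for activation, and every group will have a counterpart without supplement. We will fix the least exposure that yields clear, bait-specific labeling for both designs without altering viability, CD69 or cytokines.

A sample lacking biotin-dependent signal will count as a technical failure and will not be scored as quiet. For the remainder, we will calculate log2(receptor/GFP control) for each protein within each donor and check abundance in total lysates. A design will advance only if its lower signaling-protein enrichment holds on repetition.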